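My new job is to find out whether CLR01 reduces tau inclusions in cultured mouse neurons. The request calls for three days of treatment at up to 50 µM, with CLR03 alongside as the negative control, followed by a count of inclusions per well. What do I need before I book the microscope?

A rushed comparison could understate CLR01's effect if CLR03 thins the control wells. In serum-free human fibroblasts, CLR03 lowers metabolic viability above about 17 µM within a day, while 50 µM CLR01 is tolerated. My neurons need their own limits.

I'll first plate vehicle and both compounds at 5, 15, 25, 35 and 50 µM for three days, requiring 90% of vehicle in MTT and nuclear counts. Then, with viability measured alongside, I'll claim specificity only where both pass and compare higher tolerated CLR01 doses with vehicle.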